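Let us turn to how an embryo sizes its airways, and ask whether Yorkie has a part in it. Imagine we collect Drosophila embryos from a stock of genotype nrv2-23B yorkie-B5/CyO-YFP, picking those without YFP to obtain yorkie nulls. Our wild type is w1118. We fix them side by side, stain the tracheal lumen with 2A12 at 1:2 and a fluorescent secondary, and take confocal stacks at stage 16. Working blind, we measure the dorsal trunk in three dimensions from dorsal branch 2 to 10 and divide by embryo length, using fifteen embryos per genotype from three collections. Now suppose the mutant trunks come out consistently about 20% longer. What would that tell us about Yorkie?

A consistent 20% difference, measured blind and corrected for embryo length, is very likely real. Before assigning it to Yorkie, though, we should ask what else distinguishes these embryos from w1118. Unknown background variants are possible in any stock, but here the genotype names a second mutation. The chromosome carrying yorkie-B5 also carries nrv2-23B, so every embryo we select for lacking the YFP balancer is homozygous for both.

Could that second mutation lengthen a trachea by this much? The nrv2 gene encodes a β subunit of the Na,K-ATPase that is needed to build septate junctions. These junctions support secretion of the luminal chitin-modifying proteins that restrain tube elongation, and embryos lacking Nrv2 develop long, tortuous dorsal trunks by stage 16. Its loss therefore acts on the same tube, at the same stage and in the same direction, and could plausibly account for our whole effect. Yorkie might be adding to the elongation, doing nothing or even partly opposing it. Measuring more embryos would not help, because all our mutants carry both lesions.

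To separate them, we need yorkie-B5 on a chromosome with normal nrv2, measured alongside nrv2-23B alone, the double mutant and wild type. Comparing the yorkie single mutant with wild type tests whether zygotic Yorkie is needed for normal length, while comparing the double mutant with nrv2 alone tests whether it modifies the junction phenotype. We would then confirm any effect with a second yorkie allele or a rescuing transgene.

As it stands, we have learned that nrv2 yorkie double mutants have overlong dorsal trunks. We cannot tell from this whether Yorkie has any part in setting their length.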